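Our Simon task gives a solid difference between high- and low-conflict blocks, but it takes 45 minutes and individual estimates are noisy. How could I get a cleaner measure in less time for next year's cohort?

I'd aim for about 20 minutes by cutting dead time, and estimate individual effects with a hierarchical model. Your measure is a difference between two differences, so the group effect will probably survive shortening, but individual scores may remain only moderately reliable.

1. Start with your existing data. Calculate split-half reliability over many random splits, then recompute it and the group effect using the first 15, 20 and 30 minutes. This shows what the later trials are buying you.

2. Speed up the trials. Use about 300 ms of fixation, a stimulus that ends at the response with a 1,200 ms deadline, and a blank of 400 to 600 ms. At roughly 1.3 seconds each, 640 trials take 14 minutes, leaving time for practice and breaks.

3. Protect the rare trial types, since they contribute most of the noise. Eight blocks of 80 at 75% and 25% congruent give 80 trials in each rare cell. Drop any neutral trials or 50% blocks you don't need.

4. Keep responses fast and consistent. Give about 40 practice trials and feedback after each block, aiming for 90 to 95% accuracy. The horizontal Simon effect is usually largest in fast responses.

5. Run blocks of the same type in pairs to limit carryover. Use one order for everyone if you're ranking individuals, and counterbalance if the group mean matters most.

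6. Fit single trials with participant random slopes for congruency, block type and their interaction. Estimate correlations with other measures within that model, so the uncertainty carries through.

Pilot this on 15 to 20 people to check timing and errors. With a trial standard deviation of 100 ms, each person's score will still have a standard error near 18 ms, so reliability of 0.7 requires true differences between people with a standard deviation of about 28 ms. If your data suggest much less, average two short sessions, or keep to group comparisons and recruit more people.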